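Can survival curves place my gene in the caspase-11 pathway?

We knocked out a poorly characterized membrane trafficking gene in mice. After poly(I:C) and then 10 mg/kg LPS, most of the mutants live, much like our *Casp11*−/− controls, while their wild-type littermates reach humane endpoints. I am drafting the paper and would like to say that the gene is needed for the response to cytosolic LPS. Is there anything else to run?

Survival after a moderate LPS dose can depend on TLR4 and caspase-11 together, even in poly(I:C)-primed mice. Losing either can save the animal, so a gene that only delivers TLR4 to the cell surface could produce your curves.

You need a challenge at which losing TLR4 is no longer enough. Give wild-type, *Tlr4*−/− and *Casp11*−/− mice 10 mg/kg poly(I:C) intraperitoneally, then ultrapure O111:B4 LPS in PBS seven hours later. Bracket 25 mg/kg, since that threshold is known from just one colony. Settle on the lowest dose at which the *Tlr4*−/− group dependably reaches humane endpoints, and verify that the *Casp11*−/− group still does better. Perhaps only 20–30% of those will live, but backing off would restore the ambiguity. If you cannot get both results, survival will not answer your question.

Now test your mutant, ideally also comparing double knockouts with *Tlr4*−/− littermates. Watch well past 48 hours, because TLR4 loss alone delays death. Protection on that background shows a role outside TLR4, though you will need cell assays to locate the step.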